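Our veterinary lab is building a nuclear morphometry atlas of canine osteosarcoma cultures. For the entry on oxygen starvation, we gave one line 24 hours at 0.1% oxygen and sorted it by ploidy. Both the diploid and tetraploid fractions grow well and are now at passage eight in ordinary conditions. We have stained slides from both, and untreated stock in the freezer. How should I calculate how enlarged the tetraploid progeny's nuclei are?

The usual calculation divides the tetraploid median by that of its diploid sibling, which assumes the sibling has stayed the same since sorting. After severe hypoxia, that can fail. Sorted diploids may enlarge their nuclei over subsequent passages even in normal oxygen. The ratio then falls toward one although both cultures are enlarged.

This rests on thin evidence from one human sarcoma line, so treat it as something to test in your dog cells.

1. Thaw the stock, split it, and expose only half. Sort both halves into diploid and tetraploid fractions, with a cell cycle reporter to tell tetraploid G1 from diploid G2/M. The never-exposed diploids are the addition that matters most, because they supply your baseline.
2. Carry all four fractions alongside the parental line. Prepare slides identically on sorting day and at passages two, four, six, and eight.
3. For each slide set, find the median area M of the never-exposed diploids, and score every nucleus as log2(area / M). If that fraction is lost, use untreated parental cells of matching passage.
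4. Pool the scores to choose one set of histogram bins, allowing for large nuclei in either exposed culture. List each culture's median divided by M and its percentage above the baseline's 95th percentile. A ratio around 1.6 corresponds to twice the volume if shape is unchanged.
5. Plot raw medians against passage. The baseline should stay flat. Should the exposed curves meet, their starting points will reveal whether diploids grew or tetraploids shrank. Your present slides cannot settle that.
6. Count chromosomes or measure DNA content, check purity just after sorting, and repeat with independent sorts to assess whether contaminating tetraploids explain any rise.

Label each atlas image with its oxygen history, its ploidy at sorting, and its passage. For a picture of exposed cells that are still diploid, use an early, verified culture.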